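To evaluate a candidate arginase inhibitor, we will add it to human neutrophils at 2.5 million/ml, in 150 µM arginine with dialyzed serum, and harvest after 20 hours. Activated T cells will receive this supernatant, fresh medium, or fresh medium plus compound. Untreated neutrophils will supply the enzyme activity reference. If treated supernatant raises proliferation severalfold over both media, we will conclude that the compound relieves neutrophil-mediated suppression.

Direct stimulation by the compound is the obvious objection, and the compound-only wells answer it.

However, the design infers that something is being suppressed from the presence of a suppressive enzyme. An enzyme that works by exhausting a supply has a delayed effect. Before that delay ends, a prompt opposing signal can produce an increase that looks just like rescue.

In these wells, arginase is the delayed influence, and the prompt one is a small stimulatory factor from the neutrophils themselves. An entirely inert compound could pass your test.

The factor is released within minutes, while arginase needs about 48 to 72 hours of conditioning to outweigh it. Supernatants collected within a day can thus boost division with no inhibitor at all. Extend conditioning to 72 hours, and put vehicle-treated neutrophil supernatant on the T cells to establish that there is suppression to relieve. Add the candidate from the start, with 1 mM nor-NOHA as a reference, and measure the remaining arginine. Judge efficacy against the vehicle supernatant. A successful compound should preserve arginine and carry proliferation well above fresh medium.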